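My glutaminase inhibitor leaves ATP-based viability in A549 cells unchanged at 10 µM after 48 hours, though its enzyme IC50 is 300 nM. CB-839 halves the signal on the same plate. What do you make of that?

Most likely too little compound is reaching mitochondrial glutaminase, through poor permeability, efflux, serum binding or breakdown. CB-839 shows that the cells depend on the enzyme and the assay can detect it. Your 300 nM is also modest potency, and if the compound competes with glutamine, millimolar levels in cells could erase your 30-fold margin.

Measure intracellular glutamate after 4 to 6 hours at 3, 10 and 30 µM, solubility permitting, in normal and 1% serum, alongside CB-839. A drop only in low serum suggests binding. A drop matching CB-839 in normal serum suggests that inhibition fades later, so redose daily.

If nothing moves, repeat the enzyme assay with 10 mM glutamine and 0.01% Triton X-100 to expose competition or aggregation. If potency holds, check uptake by LC-MS.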